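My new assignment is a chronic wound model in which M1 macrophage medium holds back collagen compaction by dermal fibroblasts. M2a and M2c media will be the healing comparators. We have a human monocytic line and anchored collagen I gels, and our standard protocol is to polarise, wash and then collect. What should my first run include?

Washing first could cost me my contrast. In at least one line like ours, first-day medium gives M1 the least compaction, but subsets aren't clearly different after washout. I can't simply trust early medium either, since its LPS plus IFN-γ alters compaction directly.

I'll compare 0–24 hour, 24–48 hour, plain and agents-only media, pre-incubating the last cell-free for a day. I'll match serum and read at 72 hours.

If late medium separates subsets, I'll keep our protocol. If only early medium does, beyond the agents' effect, I'll rebuild its measured factors without them.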